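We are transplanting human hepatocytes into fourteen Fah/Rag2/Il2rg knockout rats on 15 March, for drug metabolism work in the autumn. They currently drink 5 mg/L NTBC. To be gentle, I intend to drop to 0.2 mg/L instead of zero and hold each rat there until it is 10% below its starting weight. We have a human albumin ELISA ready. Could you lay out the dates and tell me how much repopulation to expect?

Change the rescue rule first. A rat left on 0.2 mg/L can still die within a few weeks, and its weight may not warn you in time. End every low-dose period after seven days, because stretching to nine risks about half the cohort.

- On 1 March, inject retrorsine at 30 mg/kg intraperitoneally to suppress host regeneration.
- On 8 March, lower NTBC to 0.2 mg/L.
- On 15 March, restore 5 mg/L and deliver 2.5 million hepatocytes by the portal vein.
- On 19 March, return to 0.2 mg/L.
- On 26 March, restore 5 mg/L for four days, and continue this 11-day pattern to the end.

Post the dates on the cages. Keep weighing for early rescue and humane endpoints, but never postpone a return to full dose.

The regimen has little data behind it, so pilot it in untransplanted littermates, checking survival, ALT, AST, and fibrosis, even if surgery must move. Good recipients may approach one-third repopulation around October, while some will stall. Confirm your albumin readings by staining whole sections from three lobes for a human marker.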